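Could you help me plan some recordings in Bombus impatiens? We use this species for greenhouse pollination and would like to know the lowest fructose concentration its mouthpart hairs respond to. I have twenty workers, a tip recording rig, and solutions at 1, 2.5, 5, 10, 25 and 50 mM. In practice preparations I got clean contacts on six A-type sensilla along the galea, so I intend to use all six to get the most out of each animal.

Map the responses to plain water first, and let that map decide which hairs you use. In a few pilot workers, number the hairs from the tip and touch all six with demineralized water.

In Bombus terrestris, hairs 4–6 fire more to water than hairs 1–3, so thresholds there should come from 1–3. The water spikes cannot be sorted from those of the main sugar neuron, and left uncorrected they resemble detection. They also fade as solute is added. Blank subtraction and additive position terms both treat the background as fixed, so they can undercount the sugar response by nearly the whole water response. The evidence is narrow even in that species, and yours may be arranged differently.

After mapping, proceed as follows.

1. Run a lactose series on the quietest hairs to see how any leftover background changes with concentration. Check that lactose is nonstimulating in your species.
2. Fix the positions before viewing fructose responses, and use them in every worker. If your map matches B. terrestris, take hairs 1–3. If no hairs are quiet, a comparison with water may not give a clean threshold.
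3. Present water and then the fructose series, resting each hair for at least three minutes between contacts.
4. Count spikes between 0.1 and 1.1 seconds after the contact artifact.
5. Assign spikes by timing, since shape is unreliable. In B. terrestris, the main neuron fires singly or in bursts with 5–10 ms intervals, and a doublet under 2.5 ms includes another neuron's spike. Confirm this in your traces, then drop the extra spikes.
6. Without averaging across hairs, fit `spikes ~ concentration + (1|bee) + (1|bee:hair)`. Make concentration a factor and choose the error distribution by checking residuals.
7. Report the lowest concentration significantly above water after multiplicity correction, plus the next lower one.

The result applies to the chosen hairs. A foraging bee's detection limit may differ.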